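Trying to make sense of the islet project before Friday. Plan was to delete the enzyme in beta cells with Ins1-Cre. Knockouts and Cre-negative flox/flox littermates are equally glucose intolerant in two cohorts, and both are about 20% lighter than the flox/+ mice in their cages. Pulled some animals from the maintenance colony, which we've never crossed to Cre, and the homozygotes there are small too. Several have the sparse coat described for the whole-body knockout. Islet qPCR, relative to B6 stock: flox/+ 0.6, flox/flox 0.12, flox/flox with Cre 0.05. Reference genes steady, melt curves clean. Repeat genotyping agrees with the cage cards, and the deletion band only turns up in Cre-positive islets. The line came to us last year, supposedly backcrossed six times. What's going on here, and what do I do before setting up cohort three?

Your floxed allele is almost certainly a strong hypomorph, knocking the gene down throughout the body without Cre. Flox/flox islets have only 12% of normal transcript, and the heterozygotes' 0.6 is about what one normal and one crippled allele would give. Small, sparse-coated homozygotes in a colony that has never seen Cre fit this, and the deletion PCR argues against germline recombination. Cre seems to work, but you're comparing 12% with 5% in already affected mice, so these cohorts can't tell you what the enzyme does in beta cells.

Hold cohort three and get the allele map, original paper and methods from later users of the line. The likeliest culprit is a retained neo cassette or, if this is a EUCOMM/KOMP line, a knockout-first tm1a allele that was never converted to tm1c. PCR for neo, lacZ and the cassette junctions on DNA you already have could settle that by Friday, since routine genotyping can miss it. Either way, sequence across each insertion and the floxed exon and align with the wild-type gene, including the splice sites of any nearby noncoding exons. An insertion may have disrupted splicing or a regulatory element, and removing a cassette won't necessarily repair that. Test suspect splicing by RT-PCR. A passenger mutation is much less likely, given the low transcript and matching knockout coat.

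If an FRT-flanked cassette is there and the junctions are intact, cross to a germline Flp deleter such as FLPo on B6, confirm excision, breed out Flp and make homozygotes. Check that their expression, weight and glucose tolerance match wild-type littermates before bringing Ins1-Cre back. Allow nine to twelve months to a new cohort, so first ask whether the originating lab or a repository has the cleaned-up allele. If the defect can't be excised, you need a different, validated conditional allele or beta cell-targeted knockdown. In the rebuilt experiment, include Cre-only controls and verify the background by SNP panel.

For Friday, I'd present this as a systemic hypomorph with glucose intolerance, which may be useful in itself if you breed from heterozygotes and compare with wild-type littermates. Qualify it with a western on islets, liver and muscle, since the remaining transcript may not make protein and the allele could be effectively null. Use insulin tolerance tests and glucose-stimulated secretion from isolated islets to see whether the defect lies in insulin action or release.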